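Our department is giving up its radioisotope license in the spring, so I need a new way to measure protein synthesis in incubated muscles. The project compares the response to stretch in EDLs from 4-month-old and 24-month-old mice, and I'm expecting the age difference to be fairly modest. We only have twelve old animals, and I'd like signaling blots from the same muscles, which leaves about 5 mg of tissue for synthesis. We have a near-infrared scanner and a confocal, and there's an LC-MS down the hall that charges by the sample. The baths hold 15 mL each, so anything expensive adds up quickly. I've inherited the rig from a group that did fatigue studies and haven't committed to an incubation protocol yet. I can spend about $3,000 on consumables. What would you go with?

I'd use deuterated (D5) phenylalanine and the LC-MS. It resolves modest differences better than puromycin blots, 5 mg is enough, and each bath needs under 2 mg of tracer.

Stretch one EDL and hold its partner at resting length in oxygenated high-glucose DMEM at 37°C. In Krebs, even with glucose and amino acids, stretch can activate mTOR without measurably raising synthesis. Equilibrate for 30 minutes, stretch cyclically by 15% for an hour, then label for another hour with 0.5 mM tracer. Acid-precipitate, wash thoroughly, hydrolyze, and measure bound enrichment against the free pool, which accounts for DMEM's own 0.4 mM phenylalanine.

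Get a quote first: 48 muscles at $40 is $1,920, plus a few free-pool samples per group. Pilot on young mice, including an unlabeled blank, and confirm that stretch raises incorporation itself.

If the price or sensitivity disappoints, use 1 µM puromycin for the last 30 minutes and your near-infrared scanner, keeping pairs on the same gel.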